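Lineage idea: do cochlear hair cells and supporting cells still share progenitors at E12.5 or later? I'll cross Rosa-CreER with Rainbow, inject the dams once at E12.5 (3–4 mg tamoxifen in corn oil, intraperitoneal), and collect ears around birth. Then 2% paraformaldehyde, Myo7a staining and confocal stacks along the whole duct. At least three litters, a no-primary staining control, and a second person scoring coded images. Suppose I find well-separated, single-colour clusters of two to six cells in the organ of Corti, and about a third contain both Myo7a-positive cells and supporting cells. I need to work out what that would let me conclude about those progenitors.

The timing is tight but workable. Tamoxifen drives recombination from roughly six hours after injection for a day or two, while the sensory precursors leave the cell cycle from about E12.5 at the apex to E14.5 at the base. That leaves roughly one to three divisions in the later regions, matching your two to six cells. Expect mostly single cells at the apex. Lingering tamoxifen only makes labelling later, which still fits your question.

The main rival is that unrelated neighbours acquired the same colour, since this dose can label heavily and the cells rearrange as the duct extends. To supply a third of your clusters, such coincidences would have to be common. With three roughly equally used colours, they would also give about two mismatched pairs for every matched pair. Well-separated, single-colour clusters argue against that, provided you record multicolour groups too. Rearrangement can still split true clones, so sizes and the mixed fraction are approximate.

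Tamoxifen-independent recombination could also mark an ancestor before E12.5, and your no-primary control doesn't test for that. However, leak would have to rival induction by several milligrams of tamoxifen, and appreciably earlier events should leave larger patches or trails of one colour. Your small, isolated clusters make it an unlikely explanation, and an oil-only litter would confirm that.

You could reasonably conclude that at least some progenitors present at E12.5 or later produce both hair cells and supporting cells, with the latter identified by position and shape as well as absence of Myo7a. Report that about a third of multicellular clusters were mixed, by position along the duct. That is not the fraction of progenitors capable of both fates, because a small clone can contain one type by chance, and it does not date the final fate decision.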